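Why might one lung cell line pass nanoparticles more slowly than another? It is tempting to blame the cells. But lines grown in air cover themselves with different depths of liquid, and a deeper layer possibly delays the particles. A number named after one property may thus be reporting another, which brings me to your plan.

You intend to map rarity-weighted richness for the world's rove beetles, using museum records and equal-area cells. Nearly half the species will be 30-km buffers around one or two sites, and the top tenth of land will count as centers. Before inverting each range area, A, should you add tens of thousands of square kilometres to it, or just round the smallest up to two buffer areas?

Your species differ in a circumstance of measurement, and that can masquerade as a difference in their nature. Just as deep liquid may make cells look slow, sparse collecting probably makes beetles look localized. I would expect false hotspots at trapping sites, which an overlay of record density should help reveal.

Liquid depth can be measured, but your missing ranges cannot, so take the first option. The correction must be far larger than a buffer. Rounding up still lets a single-site beetle count eighteen times as much as one spanning 100,000 km², whereas 1/(A + 60,000 km²) makes it 2.5. Start there, remembering that the constant comes from ants, and flightless beetles may need less. Try widely separated values between zero and 120,000, and settle on the lowest that subdues isolated specks while preserving small centers you have good grounds to trust.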